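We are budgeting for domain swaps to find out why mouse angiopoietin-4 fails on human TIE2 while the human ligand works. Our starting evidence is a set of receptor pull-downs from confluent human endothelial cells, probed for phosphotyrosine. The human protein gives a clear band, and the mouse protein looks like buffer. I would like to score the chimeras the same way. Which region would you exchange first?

Hold off on cloning until you have measured TIE2 phosphorylation inside cell-cell junctions. Mouse angiopoietin-4 can activate that small pool while a pull-down, which averages all the receptor, stays almost flat. You could be mapping a species barrier that does not exist.

Titrate both parent proteins from a few hundred ng/mL on confluent coverslips for an hour, alongside buffer, angiopoietin-1 and angiopoietin-2. After fixation, label nuclei, TIE2 and phospho-TIE2 (Tyr992), and keep exposures identical and below saturation. Have a blinded colleague outline a few hundred random junctions per treatment without seeing the phospho image. For each, calculate phospho-TIE2 over total TIE2 after background subtraction. Use at least three independent runs as your replicates, and verify the stain by TIE2 knockdown, since experience with it covers few ligands and only overexpressing cells.

If the mouse protein reliably exceeds buffer, your project becomes one about signal strength, and chimeras need this readout too. Compare the parents on a nonreducing gel. Fewer large oligomers would make the clustering region a reasonable first swap, without proving it responsible.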